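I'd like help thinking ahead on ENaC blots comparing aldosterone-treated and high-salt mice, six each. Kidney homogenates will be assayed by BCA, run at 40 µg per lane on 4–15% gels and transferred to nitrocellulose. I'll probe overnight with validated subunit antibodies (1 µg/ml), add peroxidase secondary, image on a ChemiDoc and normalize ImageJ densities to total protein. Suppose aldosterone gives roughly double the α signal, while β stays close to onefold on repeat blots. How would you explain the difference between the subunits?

A flat β signal could mean either unchanged protein or a blot that has stopped responding, so I would first consider what might compress it. Nitrocellulose has finite binding capacity, peroxidase can exhaust its substrate over a strong band, and camera pixels can saturate. Total protein normalization corrects none of these. However, turning a true doubling into onefold would require an almost complete plateau. ENaC is scarce in whole kidney, 40 µg is an ordinary load, and the ChemiDoc flags saturated pixels. Mild compression is possible, but it would leave an increase visible. The α response does not prove that β is linear, although a short dilution series would document that.

The preparation also does more than release protein. Homogenization frees kidney proteases, heating in SDS can aggregate membrane proteins, and transfer favours some sizes over others. Those effects can change one subunit's absolute signal, as can antibody affinity and blocking. But you are comparing each subunit with itself across identically handled groups, so they largely cancel. Buffer interference with BCA is likewise shared and is covered by your normalization. Aldosterone does promote α cleavage, so specify whether you are measuring the full-length band or fragments, but moving signal out of the full-length band would understate its induction.

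I would explain the difference as real, subunit-specific regulation, and it is the expected pattern in kidney. Aldosterone acts through the mineralocorticoid receptor to increase α transcription and protein, while β is expressed largely constitutively. Extra α can assemble with the existing β and γ pool, and SGK1 inhibition of Nedd4-2 helps retain channels at the apical membrane. Transport can therefore rise without more total β, since a homogenate blot does not distinguish surface from intracellular protein. If you probe γ, expect mainly a shift from about 85 to 70 kDa, reflecting cleavage.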